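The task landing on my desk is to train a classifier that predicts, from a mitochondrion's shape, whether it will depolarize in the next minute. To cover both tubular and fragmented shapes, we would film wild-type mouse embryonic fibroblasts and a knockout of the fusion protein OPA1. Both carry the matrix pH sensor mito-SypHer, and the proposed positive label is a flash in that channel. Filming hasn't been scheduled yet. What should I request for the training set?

My labels matter more than my choice of model. In mouse embryonic fibroblasts, knocking out OPA1 leaves depolarizations about as frequent as usual but makes detectable flashes very rare. Most of my fragmented examples would come from that line, so the classifier could learn that small, round mitochondria never depolarize. It might even score well on held-out movies, because their labels would share the error.

I therefore need the potential dye TMRM, at 20 nM, imaged alongside SypHer about once a second at 37°C. I'll define events from TMRM only, as sudden losses that recover and stand clear of baseline noise, discarding focus shifts. Afterward I'll note whether SypHer rises at the same location within one frame.

Labs don't all agree on the knockout's behavior, so I want figures for our own stocks. A pilot with a few dozen events per line will give me depolarizations per cell per minute and the fraction with a flash, and I'll report both. I'm requesting two-channel movies and training on the TMRM labels.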